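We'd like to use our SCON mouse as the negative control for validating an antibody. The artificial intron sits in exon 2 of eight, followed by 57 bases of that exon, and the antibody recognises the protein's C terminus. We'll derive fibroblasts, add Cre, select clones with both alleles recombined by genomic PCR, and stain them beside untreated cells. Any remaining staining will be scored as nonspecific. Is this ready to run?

Most people would ask about incomplete recombination, but your genotyped clones take care of that.

What concerns me is that a change in DNA is standing in for loss of a product, with RNA processing in between. When an engineered stop lies behind a working splice donor, the cell may cut it out before a ribosome ever sees it.

Cre removes SCON's branch point but spares its donor. If that donor joins exon 3, the stops disappear together with your 57 bases. The frame survives, giving a protein just 19 residues shorter, with its C terminus intact. If it is stable, a perfectly specific antibody would stain your negative control, and you would discard it.

This skipping can occur in a fraction of transcripts without Cre and in virtually all after it. Other alleles appear to behave, and nobody knows how common it is, so check your cells first.

Amplify cDNA from exon 1 to exons 3, 4 and 5 in wild-type, untreated and recombined cells. Sequence the products, watching for one 57 bases shorter than wild type. Finding the intended product, 55 bases longer, doesn't exclude it. Then compare qPCR at the exon 2 to 3 junction with a distant assay, which could look normal by itself. If skipping appears, use another negative control, such as an allele whose insertion site makes the loss a frameshift with an early stop.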